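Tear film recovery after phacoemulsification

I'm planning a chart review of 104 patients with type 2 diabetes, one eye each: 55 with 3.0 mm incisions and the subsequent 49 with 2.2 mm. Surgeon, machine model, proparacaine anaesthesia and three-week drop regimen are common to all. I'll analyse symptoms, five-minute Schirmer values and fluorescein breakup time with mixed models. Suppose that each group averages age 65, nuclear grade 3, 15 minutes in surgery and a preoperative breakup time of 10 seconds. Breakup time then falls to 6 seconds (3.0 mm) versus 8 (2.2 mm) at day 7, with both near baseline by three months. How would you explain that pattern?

The best explanation is that the 3.0 mm incision causes a greater temporary disturbance of the ocular surface. A wider cut severs more corneal nerve fibres, reducing sensation, reflex tearing and blinking. It also leaves more local inflammation and surface irregularity, so the film breaks up sooner. Diabetic corneas, with reduced nerve reserve and slower healing, are particularly susceptible.

Because the groups were treated in succession, it is reasonable to ask whether the earlier patients had harder cataracts or longer operations. That would require an imbalance, yet both groups average grade 3 nuclei and 15 minutes of surgery, with the same age and starting breakup time. They also share the surgeon, machine, anaesthetic and drops. Those factors can contribute to the decline in both groups, but they do not explain a four-second fall against a two-second fall.

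By three months, the wound has smoothed, inflammation has settled, the drops have long stopped and sensation has largely returned. The smaller incision thus offers better early tear stability, with similar eventual recovery.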